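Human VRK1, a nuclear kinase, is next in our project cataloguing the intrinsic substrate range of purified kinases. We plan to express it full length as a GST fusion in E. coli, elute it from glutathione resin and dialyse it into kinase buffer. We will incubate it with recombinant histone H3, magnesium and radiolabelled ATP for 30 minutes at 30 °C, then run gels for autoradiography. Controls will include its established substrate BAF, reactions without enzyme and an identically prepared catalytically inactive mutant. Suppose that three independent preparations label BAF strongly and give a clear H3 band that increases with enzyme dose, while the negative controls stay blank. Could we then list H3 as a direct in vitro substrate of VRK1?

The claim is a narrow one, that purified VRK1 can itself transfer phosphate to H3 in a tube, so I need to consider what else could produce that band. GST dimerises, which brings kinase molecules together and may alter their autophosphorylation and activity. Could it also change which proteins get labelled? The catalogue concerns VRK1's intrinsic range, yet every active preparation here is a fusion. The blank mutant argues against a bacterial kinase acting alone, but it would lose genuine and tag-enabled activity together. BAF shows that the enzyme works, while dose dependence and repeat preparations would reproduce any tag effect.

That exposes a gap without telling me whether it matters, since tags are often harmless. The answer is empirical and could not be inferred from these controls: GST-tagged VRK1 preparations can label H3 yet lose that signal when the tag is removed, while still labelling their established substrate. The evidence is sparse and the mechanism unknown.

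I would not list H3 yet. I would cleave GST from half of one preparation, remove the tag and protease, and compare it with the mock-treated half on H3 and BAF at matched concentrations in the linear range. H3 earns its entry if its signal relative to BAF survives cleavage. I doubt that it will, though weak activity may remain.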